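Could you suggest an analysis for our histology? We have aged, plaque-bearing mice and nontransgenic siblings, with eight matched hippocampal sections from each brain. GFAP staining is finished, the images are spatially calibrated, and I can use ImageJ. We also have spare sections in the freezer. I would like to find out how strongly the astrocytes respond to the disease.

In a brain with plaques, GFAP can change in two directions at once. It builds up in astrocyte clusters near deposits and may fade in the tissue between them. Whole-hippocampus coverage blends the two, so it can drop below control values even when focal astrogliosis is obvious.

I would plan on two readouts.

1. Outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Apply a single threshold to all the 8-bit images and record the positive area.
3. Pass that mask through Analyze Particles, keeping objects of at least 1400 µm², without watershed or hole filling. Adjust this cutoff on pilot images to exclude most solitary cells, then lock it.
4. For each mouse and region, divide summed positive area and summed retained area by summed region area, and multiply by 100.

Present these total and clustered coverages together for every subregion, allowing for litter and multiple testing. Laboratories disagree, and most find total coverage increased, so inspect your own masks and try neighboring settings. Use the spare sections for an amyloid and GFAP co-stain.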